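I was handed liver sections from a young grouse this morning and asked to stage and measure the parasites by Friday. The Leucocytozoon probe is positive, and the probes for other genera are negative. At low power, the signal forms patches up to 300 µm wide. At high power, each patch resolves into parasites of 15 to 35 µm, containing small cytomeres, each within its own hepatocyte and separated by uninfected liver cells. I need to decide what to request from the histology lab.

I will score these as ordinary hepatic meronts using the slides I already have. They fall comfortably within the usual size for single meronts, which is under 50 µm, and I can identify the cell that houses each one.

The width of the patches did remind me that meronts packed into a vessel can form a body of 200 to 300 µm and be mistaken for one encapsulated megalomeront. That confusion depends on a shared wall around the mass. If I had such a wall and no giant host nucleus, I would request smooth muscle actin on an adjacent section and examine it alongside the H&E for lining cells, enclosed erythrocytes and branching.

My parasites, however, are in individual hepatocytes with normal liver between them. Nothing encloses a patch, so there is no apparent capsule for the antibody to test.

I will count the meronts individually, take their diameters with the calibrated scale, and describe the distribution as multifocal. I will also note any necrosis or inflammation. The lab needs no further request from me.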